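A plant biologist would naturally assume that a protein scarcely detectable in purified peroxisomes had failed to enter them. But a tagged protein can give a faint band while its RNA cargo piles up inside. Possibly the carrier is degraded or expelled after delivery.

An immunologist might equally take extra T cells in a lymph node as proof that suppression had failed. Regulatory cells can produce that surplus while restraining the response, probably by delaying emigration. Each observer credits to input a difference that may belong to output.

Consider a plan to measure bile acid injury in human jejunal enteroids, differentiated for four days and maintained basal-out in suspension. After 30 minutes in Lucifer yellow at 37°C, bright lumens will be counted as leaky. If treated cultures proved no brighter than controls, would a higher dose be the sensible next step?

This count also overlooks output. Healthy enteroids of this kind can ferry the dye into their lumens, probably by the transporter BCRP, and confine it like cells in the node. Injured ones may receive plenty and lose it, as the peroxisomes may lose their protein. A higher dose could then make lumens dimmer still, and real injury would be dismissed.

Keep the dose and examine the controls first, since accumulation has not been consistent across laboratories. If they brighten, preload fresh enteroids with 100 µM dye for about 30 minutes at 37°C, then apply bile acid or vehicle. Follow lumen-to-bath intensity for 90 minutes with calcium present, looking for poorer retention. Finish with 30 minutes of EDTA, in excess of divalent cations, to confirm that the lumens still holding dye lose signal when their junctions open.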